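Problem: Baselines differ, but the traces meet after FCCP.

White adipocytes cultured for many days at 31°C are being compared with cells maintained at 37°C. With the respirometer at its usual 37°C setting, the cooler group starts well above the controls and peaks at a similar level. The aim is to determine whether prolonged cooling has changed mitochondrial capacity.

Such traces can arise when warming drives adapted cells close to their ceiling while controls also respire faster than they would at 31°C. The basal gap, roughly 2.5-fold, persists at either temperature, but a real difference in maxima can close.

Measure the two groups alongside each other at 31°C as well as 37°C. At each setting, compare peak FCCP rates minus rotenone/antimycin rates, per unit of DNA. A higher adapted maximum confined to 31°C indicates masking. Converging traces at 37°C alone prove neither that capacity stayed constant nor that adaptation consumed reserve.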